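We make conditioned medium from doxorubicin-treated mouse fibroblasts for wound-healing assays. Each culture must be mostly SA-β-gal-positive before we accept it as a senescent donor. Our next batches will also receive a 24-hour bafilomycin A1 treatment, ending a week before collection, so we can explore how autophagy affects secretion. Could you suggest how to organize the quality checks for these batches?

The blue color arises when a lysosomal enzyme cleaves X-gal. Bafilomycin can suppress that reaction a week beyond washout, so your rule could reject cultures that remain senescent.

Remove staining from the acceptance criteria. Score enlarged, p21-positive cells that stay EdU-negative after 24 hours of labeling, using untreated cultures to set thresholds. Measure DNA content too, but favor imaging if few cells exceed 4C.

The evidence comes from cancer cells, so check in your fibroblasts that score and stain agree without bafilomycin. Losing only the stain after treatment suggests interference.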